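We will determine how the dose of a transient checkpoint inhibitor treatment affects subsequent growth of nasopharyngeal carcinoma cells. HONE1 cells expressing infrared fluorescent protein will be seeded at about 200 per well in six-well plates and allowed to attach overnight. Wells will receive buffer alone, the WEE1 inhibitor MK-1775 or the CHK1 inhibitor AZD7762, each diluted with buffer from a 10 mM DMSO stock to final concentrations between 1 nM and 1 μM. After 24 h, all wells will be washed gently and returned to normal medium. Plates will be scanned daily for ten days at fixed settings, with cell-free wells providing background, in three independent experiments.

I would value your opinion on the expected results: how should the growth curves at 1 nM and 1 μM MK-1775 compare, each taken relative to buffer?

Let's start with what reaches the cells. Diluting a 10 mM stock to 1 μM leaves 0.01% DMSO, and at 1 nM we have only 0.00001%. The buffer control lacks that solvent, so we should ask whether it could shift growth. Such effects generally need a few tenths of a percent or more. We are well over tenfold below that even at the top dose, for only one day, so DMSO is not a credible explanation for a difference.

Now we place the doses against potency. MK-1775 inhibits purified WEE1 at roughly 5 nM, but cells typically need tens to hundreds of nanomolar. At 1 nM we expect very little inhibition. Slight WEE1 inhibition could shorten G2, but even saving an hour during a single cycle would add only about 3% to cell number. At 1 μM we expect strong inhibition, replication stress and premature mitosis.

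Could washout erase that effect? The drug leaves, but 24 hours covers roughly a whole cycle, and cells that have undergone catastrophic mitosis will not recover. With only 200 starting cells, early scans may sit near background, so we should rely on the later ones.

We therefore expect the 1 nM curve to track buffer closely and the 1 μM curve to fall far below it, staying flat or rising late. Any survivors may eventually grow at the control rate, giving a lower, parallel line on a log plot, with the day-ten signal probably a small fraction of control.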